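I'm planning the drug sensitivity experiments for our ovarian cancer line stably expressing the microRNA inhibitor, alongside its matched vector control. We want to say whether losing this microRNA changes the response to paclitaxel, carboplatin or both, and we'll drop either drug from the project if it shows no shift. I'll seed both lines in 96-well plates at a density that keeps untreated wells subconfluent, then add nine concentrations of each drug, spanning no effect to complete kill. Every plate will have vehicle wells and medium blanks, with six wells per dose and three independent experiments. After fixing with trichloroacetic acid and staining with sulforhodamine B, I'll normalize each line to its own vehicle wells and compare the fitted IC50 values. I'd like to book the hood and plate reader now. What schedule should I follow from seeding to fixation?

Sulforhodamine B stains the protein of whatever is still attached when you fix, so think about what will be in a well near the IC50. Some cells will still be dividing, while others will have stopped for good without coming off the plastic. Carboplatin-damaged cells often arrest and keep enlarging for days, and paclitaxel-treated cells can slip out of mitosis and remain as large multinucleated cells. At the common 48-hour endpoint, all of these count as survivors, along with slow cyclers that haven't yet attempted mitosis in the drug. A real difference could be hidden, particularly for carboplatin, and you would drop a drug because you looked too early.

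Your dose range should anchor both ends of the curves, and your replication is reasonable. Crowding shouldn't mislead you either, provided the density you chose holds through the last day. Normalizing to each line's vehicle wells handles unequal seeding, but it doesn't handle unequal growth. If the inhibitor slows proliferation, that line will complete fewer divisions in the drug and can look resistant with no change in its sensitivity per division.

So you want about three doublings during exposure. Seventy-two hours would do for a line that doubles daily, but many ovarian lines take 30 to 40 hours. Without knowing yours, I'm reasonably confident that five days will be long enough for a meaningful shift to emerge with either drug.

Book the hood to seed on Tuesday and dose on Wednesday, 24 hours later, using a final volume of 200 µl and a density suited to six days of growth. Leave both drugs on for 120 hours and fix on Monday, adding cold trichloroacetic acid directly to the medium for an hour at 4 °C. Book the reader for the next day, once the plates are stained and dry, and run this three times from separate passages. The one addition I'd make is an extra plate of both lines fixed at dosing, so you can calculate growth-rate-corrected curves beside the IC50 values before dropping either drug.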